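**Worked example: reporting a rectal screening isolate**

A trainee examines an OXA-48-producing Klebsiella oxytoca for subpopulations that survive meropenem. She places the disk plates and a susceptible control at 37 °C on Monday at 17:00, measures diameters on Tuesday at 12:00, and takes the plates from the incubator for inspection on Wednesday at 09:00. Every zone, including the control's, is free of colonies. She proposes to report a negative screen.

A hasty negative can miss slow-growing survivors when plates have had only one night of incubation. Here, however, Monday evening to Wednesday morning is 40 hours, so the time needed to look for late colonies has already been allowed. The control zone is also clear. The trainee should report "screen-negative at 40 hours" without further incubation, use Tuesday's diameter for the susceptibility category and list OXA-48 separately. As with any such screen, cells rarer than about one in 100,000 may be missed, and the result does not show that meropenem treatment will succeed.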